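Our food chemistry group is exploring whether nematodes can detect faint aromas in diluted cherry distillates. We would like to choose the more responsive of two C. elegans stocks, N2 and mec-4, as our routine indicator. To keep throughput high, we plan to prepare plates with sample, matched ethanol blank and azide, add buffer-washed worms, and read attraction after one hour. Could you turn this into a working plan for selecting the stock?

The detail that stands out is that you will be washing mec-4 worms. This touch-insensitive stock then remains bunched up for approximately 15 minutes, during which a faint aroma is already evaporating and spreading. N2 gets the use of the early gradient, so you could select it merely for starting first. Subtracting animals that never left the center would not help, and neither would a later reading alone, because the stocks would still have met different gradients.

Build your routine around adding the sample after the worms have spread out.

1. Transfer each washed stock to the center of an untreated, unseeded 9 cm plate, and remove surplus buffer.
2. Set a timer for 15 minutes, then inspect for bunches. If your pilot calls for more time, increase it for both stocks.
3. Apply 1 µL of diluted distillate to one side and 1 µL of blank opposite.
4. After a further 5 minutes, dose each position with 1 µL of 1 M sodium azide. Preloading it risks trapping animals that wander there by chance.
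5. Incubate for a fixed period of more than 2 hours. Stay within 18–22°C, as higher temperatures can change the response markedly.
6. Count the paralyzed animals in same-sized fields centered on the two positions. Calculate (sample − blank) / (sample + blank), which avoids marking down a stock for worms that never arrive.

Log the percentage trapped, because a handful of worms gives an unreliable index. Blank-against-blank plates should read close to zero. Should bunching persist, pick roughly 20 unwashed worms, let them crawl free of food on an empty plate, and assay them on a 6 cm plate for a rough, noisy check.

Compare several dilutions before choosing. The mutant can beat wild type on dilute benzaldehyde yet trail it on diacetyl, so its response to a mixture needs testing. The intervals are working values from one allele, and the cost of omitting the wait has not been measured. You can estimate it by including plates without the wait.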